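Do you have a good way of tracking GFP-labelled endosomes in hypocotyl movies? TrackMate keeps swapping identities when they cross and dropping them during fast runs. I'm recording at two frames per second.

Your frame rate is probably the main limit, since streaming endosomes can move a couple of micrometres between frames.

1. Record at 5 to 10 frames per second in one cropped plane, ideally on a spinning disc.
2. Use the LoG detector at about 0.5 to 0.8 µm diameter, checking that it catches the dimmer, fast spots.
3. Switch to the Kalman tracker, which predicts motion through crossings. At 10 frames per second, start with a 1 µm initial radius, a 0.7 µm search radius and a two-frame gap.
4. Check twenty tracks by eye before batch processing.

The LAP tracker may do better if motion is mostly stop-and-go. For existing movies, use kymographs or manual tracking, and cut tracks at ambiguous crossings, since speeds don't require complete trajectories.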